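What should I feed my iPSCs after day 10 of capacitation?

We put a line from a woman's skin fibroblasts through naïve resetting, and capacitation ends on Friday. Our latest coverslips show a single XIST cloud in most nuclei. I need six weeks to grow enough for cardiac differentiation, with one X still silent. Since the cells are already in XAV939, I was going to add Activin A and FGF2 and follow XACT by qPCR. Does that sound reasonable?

I would move them to E8 on Friday. Your mixture is XAF, and keeping Wnt inhibited that way does not protect the inactive X. Silencing erodes faster in it, and six weeks is close to the point where XIST may be gone entirely. In E8, XIST tends to last over that span. Nobody knows which ingredient is responsible.

Freeze vials first, and save RNA and coverslips. Then grow the cells on Geltrex in 5% oxygen with daily E8 changes, checking XIST against your saved RNA every few passages.

Drop the XACT qPCR, because bulk XACT can fall even as erosion spreads. Instead, combine XIST and XACT RNA-FISH with H3K27me3 staining now, at week three and before differentiation. An eroded nucleus has lost both its XIST cloud and its H3K27me3 domain, with biallelic XACT. If the cloud and domain still overlap, accept it, since a freshly inactivated X may keep transcribing XACT.

Support for this medium choice is limited, and splitting your batch between both media would test it. E8 only buys time, so differentiate early.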